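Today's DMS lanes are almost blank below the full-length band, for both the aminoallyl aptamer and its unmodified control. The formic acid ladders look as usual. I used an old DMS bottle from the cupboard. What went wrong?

The old DMS has most likely gone off. Moisture hydrolyses it to methanol and acidic products, so a bottle can look normal and barely methylate anything. Your formic acid ladders show that the label, piperidine and gel are working, and failure of the unmodified control clears the aminoallyl groups. Repeat with a fresh bottle.

The next possibility is that the DMS was lost in the reaction. Dilutions don't keep, so make 10% in dry ethanol immediately before use and mix it in thoroughly, since DMS dissolves slowly in water. DTT or mercaptoethanol will quench it, and concentrated Tris can reduce the signal, so check any new buffer. Strong protection is less likely, as even a quadruplex usually leaves some guanines exposed.

To tell these apart on one gel, treat an unstructured, G-containing oligo with old and fresh DMS in cacodylate buffer, and with fresh DMS in your binding buffer. If only the old DMS fails, it's the bottle. If only the binding buffer fails, remake or change it. If all three are blank, increase the dose and check that stop solution isn't getting in early.

Start with 0.5% DMS at room temperature for 1, 3 and 10 minutes. Stop with a quarter volume of 1.5 M sodium acetate, pH 7, containing 1 M mercaptoethanol, then ethanol precipitate with carrier. Cleave in 10% piperidine for 30 minutes at 90 °C. Choose the time that leaves about 70 to 80% full length, so most cleaved molecules were hit only once. Include a piperidine-only lane for each aptamer, in case the modified one has its own background.

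Don't compensate by adding more old DMS, because its acid can depurinate the DNA and disturb folding. It may still be highly toxic, so handle it in the hood and send it to hazardous waste. Buy a small bottle, date it, and keep it tightly closed and dry.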